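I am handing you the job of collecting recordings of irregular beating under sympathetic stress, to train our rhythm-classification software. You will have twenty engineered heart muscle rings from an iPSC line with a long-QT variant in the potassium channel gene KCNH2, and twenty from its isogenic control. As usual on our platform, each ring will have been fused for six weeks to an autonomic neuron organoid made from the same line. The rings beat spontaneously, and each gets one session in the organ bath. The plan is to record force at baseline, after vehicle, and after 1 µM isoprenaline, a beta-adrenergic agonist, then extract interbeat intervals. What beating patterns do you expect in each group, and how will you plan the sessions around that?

My first expectation is that isoprenaline makes controls beat faster and regularly, while variant rings develop extra beats and pauses, because calcium current rises against weak repolarization. But that picture comes from patients and from heart cells cultured without nerves. In those cultures the baseline is unstimulated and the drug supplies all the adrenergic drive. Is that true of these rings?

They have had six weeks with neurons that can fire spontaneously. I also know that KCNH2 channels help restrain firing in some neurons, and each organoid shares its ring's genotype. Variant rings might therefore already receive bursts of noradrenaline at baseline, giving irregular runs of acceleration. A near-saturating 1 µM isoprenaline bath would bypass the nerves and swamp those fluctuations. The faster rate could also suppress pause-dependent afterdepolarizations. My supposed stress recording might be the most regular part of the session.

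Could chronic transmitter release have desensitized the muscle? Possibly, but that would also weaken the drug's yield, and the planned rate measurements will show a blunted response. Could handling create irregularity? The vehicle period covers that. Force will miss some electrical events, but the software needs irregular beats, so I don't need voltage recordings.

What survives is the risk of spending each ring's only session on a stimulus that hides what I am collecting. I expect mostly regular controls, more variable intervals in variant rings while their neurons are active, and faster, mostly regular beating in both groups under isoprenaline, with arrhythmia in a minority of variants. I am fairly sure of the acceleration, but much less sure of the neuronal effect, especially as autonomic organoids can include cholinergic cells.

I will therefore record a long baseline, about twenty minutes, as primary data. After vehicle, I will stimulate the neurons with a brief nicotine exposure and keep recording through washout, since this recruits the nerves that isoprenaline skips. Isoprenaline will come last in all forty rings, and each segment will enter the training set under the rhythm it actually shows.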